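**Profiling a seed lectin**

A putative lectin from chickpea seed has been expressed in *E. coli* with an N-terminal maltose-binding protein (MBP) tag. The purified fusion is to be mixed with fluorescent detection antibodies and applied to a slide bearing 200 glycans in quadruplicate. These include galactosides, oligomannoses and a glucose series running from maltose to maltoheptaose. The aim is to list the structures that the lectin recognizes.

Put **10 mM maltotriose in the binding buffer and 1 mM in each wash**. This keeps the tag from attaching to the glucose series and passing for lectin activity.

The choice of sugar is decisive. MBP binds maltose with a Kd near 1 µM, but even 10 mM maltose can leave signals on maltotriose and larger maltodextrins. Those ligands hold MBP more tightly, probably helped by dense printing and antibody clustering. Maltotriose, at a Kd near 0.16 µM, is roughly six times as strong a competitor.

Allow the fusion 15 minutes in the supplemented buffer (PBS, pH 7.4, 0.1% BSA and any required metals) before application. After binding, give two washes with 0.01% Tween-20 and one without, then dry by spinning.

The concentrations have not been optimized, so verify that a molar equivalent of free MBP lights the maltodextrins only when competitor is omitted. List a glycan only if all four spots are positive and the blocked tag leaves it dark. Since maltotriose may inhibit the lectin too, α-glucan binding must be tested without MBP.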